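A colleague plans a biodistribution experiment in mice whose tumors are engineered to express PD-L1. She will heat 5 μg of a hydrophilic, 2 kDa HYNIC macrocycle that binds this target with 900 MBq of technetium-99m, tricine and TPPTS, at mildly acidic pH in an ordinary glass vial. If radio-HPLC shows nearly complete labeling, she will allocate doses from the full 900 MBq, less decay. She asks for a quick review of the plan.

The allocation could be fivefold too generous, or worse. HPLC describes the liquid injected onto the column, while at this peptide mass more than four fifths of the activity can stay in the vial.

Why would a hydrophilic peptide stay behind? My best guess is that the glass offers a limited number of adsorption sites, enough to capture most of a very small batch.

She should run duplicate labelings with 5 and 15 μg, in ordinary and silanized vials, at her planned volume and temperature. After drawing off each batch, she should count both liquid and vial. Recovery is the liquid's decay-corrected activity divided by the starting activity.

If her original recipe recovers badly, 15 μg in silanized glass is the first alternative to try. That is 7.5 nmol, giving 120 GBq/μmol, within the 100–300 range where this tracer's tumor uptake peaks. Removing the unlabeled peptide by HPLC roughly halves uptake, so it should stay in. Approve the plan once the doses rest on measured recovery, using the smallest mass that recovers well within that range.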